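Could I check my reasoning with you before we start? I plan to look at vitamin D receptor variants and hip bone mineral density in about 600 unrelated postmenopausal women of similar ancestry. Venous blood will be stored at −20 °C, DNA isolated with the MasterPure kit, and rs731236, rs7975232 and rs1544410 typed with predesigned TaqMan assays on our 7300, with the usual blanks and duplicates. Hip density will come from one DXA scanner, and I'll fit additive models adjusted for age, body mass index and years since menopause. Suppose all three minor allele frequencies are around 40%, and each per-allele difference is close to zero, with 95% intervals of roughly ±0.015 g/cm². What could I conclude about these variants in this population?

My first question is whether those intervals are believable. With 600 women, an allele frequency of 40% and a residual standard deviation of roughly 0.12 g/cm², I get a per-allele standard error near 0.007, which matches ±0.015.

Next I ask what differs between the genotype groups besides genotype. They share a scanner, so a calibration offset cancels, and a scale error of a percent or two changes the slope by only that fraction. Drift or positioning error would have to track genotype to hide an effect, and I see no reason it would. Ancestry differences would have to oppose a real effect almost exactly, which is unlikely in women of similar background.

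Genotyping error is something that wouldn't cancel, because random miscalls pull a slope towards zero. But halving an effect would take miscalls on a large scale, whereas TaqMan errors are usually around a percent or less, and blood stored at −20 °C gives perfectly adequate DNA. Clean clusters, concordant duplicates and Hardy–Weinberg proportions would leave little room for that.

I also wonder whether three null results count as three confirmations. These variants lie close together at the 3′ end of VDR and are usually in strong linkage disequilibrium, especially rs731236 and rs1544410. They largely test the same region, which limits the scope without weakening any individual estimate.

So I think you could conclude that none of the three has an appreciable additive association with hip density in this population, given age, body mass index and years since menopause. Effects beyond about 0.015 g/cm² per allele, roughly 1.5 to 2% of typical density or 0.03 g/cm² between homozygotes, are disfavoured. That is an informative null. It leaves room for the much smaller effects typical of common variants, and it doesn't address other parts of VDR, other skeletal sites or fracture risk.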